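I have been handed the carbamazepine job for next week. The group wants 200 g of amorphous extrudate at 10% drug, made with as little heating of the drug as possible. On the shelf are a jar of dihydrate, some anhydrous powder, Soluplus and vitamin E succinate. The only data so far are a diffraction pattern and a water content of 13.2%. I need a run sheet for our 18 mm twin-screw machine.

My first instinct is to bag-blend everything, but what would the dihydrate experience? It would dry at 40–80 °C, become disordered, and recrystallize around 85–90 °C, all before the Soluplus flowed properly. I need a cool melt waiting for it, with mixing the moment it lands.

First, I will run calorimetry on this jar and look for an exotherm after water loss. Diffraction cannot tell me that. If it is absent, I will slurry drug in water for 48 hours and check again.

Second, I will send only 70:30 Soluplus and vitamin E succinate down the main throat, through two kneading blocks at 140 °C.

Third, I will set the drug port, later zones and die to 60 °C. The melt may arrive 5–10 °C hotter, so I will measure it. Rheology and torque will tell me whether the plasticizer gives a workable 1,000–10,000 Pa·s. The released water is too little to count on for softening.

Fourth, the dihydrate gets its own feeder. Dry throughput times drug fraction, divided by one minus water fraction, gives 6 × 0.10 / 0.868 = 0.69 g/min, alongside 5.4 g/min of matrix. I must not predry it, because anhydrous crystals would act as seeds.

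Fifth, I will build the screw with a 90° kneading block immediately past that port and long-pitch conveying elements afterward. I will start at 200 rpm and aim for about a minute from port to die.

Sixth, I will repeat the run with anhydrous powder at 0.60 g/min and search both strands by polarized light microscopy, which catches traces that diffraction misses. If I find crystals, I will try earlier, harder kneading or propose less drug before adding heat.

I should warn the group that loadings near a quarter will probably leave crystals, and that residual water, dissolution and storage stability still need testing.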